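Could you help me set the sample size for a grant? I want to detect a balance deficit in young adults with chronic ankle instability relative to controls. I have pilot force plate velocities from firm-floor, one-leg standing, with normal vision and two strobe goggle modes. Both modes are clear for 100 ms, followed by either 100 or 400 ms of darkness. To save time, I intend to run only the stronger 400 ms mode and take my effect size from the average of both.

Your velocities arise from two simultaneous changes: darkness, dark/(clear + dark), climbs from 50% to 80%, while flicker, 1000/(cycle in ms), drops from 5 to 2 Hz. Your "stronger" mode therefore needn't be harder. Healthy sway usually plateaus by half occlusion, and unstable ankles may stand out more under faster flicker, so averaging could leave you badly underpowered.

Estimate the group difference in percent change from baseline separately for each mode, and size the study conservatively from those estimates. Keep both modes, counterbalanced, because the faster mode's advantage remains tentative.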